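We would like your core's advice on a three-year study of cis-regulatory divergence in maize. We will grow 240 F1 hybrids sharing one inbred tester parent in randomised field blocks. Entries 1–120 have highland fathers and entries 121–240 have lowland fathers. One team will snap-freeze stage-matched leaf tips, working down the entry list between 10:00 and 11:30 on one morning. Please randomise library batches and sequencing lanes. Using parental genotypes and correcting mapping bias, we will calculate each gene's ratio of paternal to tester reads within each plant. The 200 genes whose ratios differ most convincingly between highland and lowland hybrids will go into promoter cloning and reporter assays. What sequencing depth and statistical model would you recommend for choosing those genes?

Depth and model depend on what else separates your two groups, so I will start there. Field position is randomised, we will randomise libraries and lanes, and you are correcting mapping bias. Highland hybrids may develop at a different pace, but stage matching largely covers that. Harvest time remains: working down the list samples every highland hybrid before about 10:45 and every lowland hybrid afterwards.

At first that seems harmless, because both alleles share a nucleus, and anything that scales them equally cancels in the ratio. But do they scale equally? Many leaf transcripts change over a morning with the clock, light, heat and water status, and cis variants can change how an allele responds. If the tester allele rises through the morning while most paternal alleles stay flat, the ratio falls with time in both groups. Because every plant shares that tester, the drift would not average out. It would look like highland versus lowland divergence even with identical paternal promoters.

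An average gap of 45 minutes probably matters little for most genes. However, you are selecting the most consistent differences among thousands, with enough plants to detect small biases, so such genes could take expensive places on your cloning list. A time covariate would be a weak rescue, since time and origin are so strongly correlated, and our randomisation comes after the tissue is frozen. Paternal trans factors could also act unequally on the alleles, but that comes with the cross, whereas harvest order costs almost nothing to change.

As a working estimate, I recommend 30 million paired 150-base reads per plant. Fit a beta-binomial model to paternal and tester counts for each gene, with origin, block, harvest time and paternal relatedness, then rank genes passing a 5% false discovery rate by shrunken effect size.

I am confident that one change is worth more than extra depth: abandon the entry order and harvest block by block in randomised highland and lowland pairs, noting the time as each sample is frozen.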